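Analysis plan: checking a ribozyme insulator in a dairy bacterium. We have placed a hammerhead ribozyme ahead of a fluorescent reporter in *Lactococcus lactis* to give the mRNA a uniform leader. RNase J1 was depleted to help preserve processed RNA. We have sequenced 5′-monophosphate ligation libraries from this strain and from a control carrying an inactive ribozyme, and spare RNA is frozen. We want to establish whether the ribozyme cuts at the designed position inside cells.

The existing libraries cannot settle this alone, because hammerhead cleavage leaves an unligatable 5′-hydroxyl. In *Bacillus subtilis* lacking RNase J1, an unidentified activity trims two nucleotides from glmS and EndoA hydroxyl ends, leaving a monophosphate. The first nucleotide after the cut (+1) looks empty, while +3 shows a peak. Similar trimming here would make a correct cut look misplaced. That is only an inference for another species and ribozyme, so we will measure the offset.

1. We will divide each position's count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Initial thresholds will be a ratio above 7.5 and more than 10 reads per million coding-sequence reads. Neighboring peaks will be inspected before merging, since repeated trimming can give one cut several peaks.

2. Most importantly, we will locate the original 5′ end by end-enriched sequencing with cDNA circularization, which ignores phosphorylation state. A kinase-treated ligation library should also recover it.

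3. We will map the upstream fragment's 3′ end, dephosphorylating before ligation to remove 3′ or cyclic phosphates. In *B. subtilis*, this uses a strain lacking the four known 3′ exonucleases, so we will need a comparable background.

4. We will compare coordinates. Abutting, directly ligatable ends would support an untrimmed cut by some other nuclease. Ends that abut only in the chemistry-independent data, with a monophosphate peak 2 nt downstream, would suggest a trimmed hydroxyl end.

5. We will check that the upstream 3′ end stays fixed even if there are several 5′ peaks. Both original and shifted ends should vanish in the inactive control after normalization to local RNA abundance.

We will report the cut from the original ends and list any offset separately. Peak height will not be reported as cleavage efficiency, because the fraction trimmed is unknown.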